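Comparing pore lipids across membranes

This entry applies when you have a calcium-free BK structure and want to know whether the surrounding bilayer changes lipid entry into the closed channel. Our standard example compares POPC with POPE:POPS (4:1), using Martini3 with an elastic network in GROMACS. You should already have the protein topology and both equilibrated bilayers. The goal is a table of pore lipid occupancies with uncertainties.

Pore hydration can determine both how much lipid enters and whether membrane composition makes any difference. Calcium-free BK usually loses its cavity water in atomistic simulations, whereas an elastic-network Martini3 model can retain it for tens of microseconds. Ordinary solvation may therefore compare membranes in the wrong state.

1. Set up wet and dry versions of every bilayer, otherwise identical. This is the essential step, because a difference seen wet may vanish dry.

2. Clear the cavity of water in the dry versions and impose V = ½k(R − r)² for r < R, and zero elsewhere. Measure r from the centre of a pore-lining backbone ring. Apply it only to water so that lipids move freely. Begin with R = 1.1 nm and refine R and k in brief runs, so that drying is confined to the cavity.

3. Implement this as a spherical flat-bottomed position restraint, with all water reference coordinates at the centre. A negative radius makes it repulsive.

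4. Restrain the backbone at about 1 kJ/mol/nm² and verify alignment, because the sphere stays put if the protein drifts. Treat wet runs likewise to keep the comparison fair.

5. Simulate each condition for tens of microseconds, preferably over independent builds, because correlated frames understate uncertainty.

6. Tally water, headgroups, tails and individual lipids in a cylinder of radius 1 nm reaching 2 nm from the innermost filter residue toward the cytoplasm. A single total would confuse visiting headgroups with a plug of tails.

7. Convert beads to waters or lipid heavy atoms by multiplying by about four, so that you can check the state against atomistic data. Block by tails involves roughly 20 or more heavy atoms.

8. Tabulate the composition difference for each condition, since wet tentatively represents an intermediate and dry full closure. Include pure POPE before invoking charge, because the main headgroup also changes.

The supporting evidence is unreplicated and limited to one network, so always measure hydration in yours. Excluding water neither reproduces protein rearrangements nor measures dewetting frequency. Skip it for states known to remain hydrated.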